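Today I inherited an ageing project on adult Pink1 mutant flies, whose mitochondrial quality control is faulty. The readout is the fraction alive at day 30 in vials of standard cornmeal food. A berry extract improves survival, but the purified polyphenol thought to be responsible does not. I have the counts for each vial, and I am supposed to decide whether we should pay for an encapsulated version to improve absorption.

Counts like these arise from everything in the vial acting together, and our cornmeal recipe includes methylparaben. That preservative can stress mitochondria. Added to slight toxicity from a purified preparation, it might cancel a real benefit, even on food where the extract works. I would then be paying to fix absorption that was never faulty.

Such masking is known only from developmental survival in one fly mutant, with the mechanism unproven, so I must check it in these adults.

I will split a batch of food and add methylparaben to half. Each half will supply unsupplemented, polyphenol and extract vials at our present doses. Both Pink1 and healthy flies get all six diets, in at least five independent vials each. The healthy flies will help expose harm from the preparation. I will change food on one schedule and log mould.

For each food, I will subtract unsupplemented survival from polyphenol survival, then estimate the difference between those gains, with a confidence interval based on vials. A larger gain without methylparaben indicates masking. If neither food shows a gain, purity, dose and absorption come next.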